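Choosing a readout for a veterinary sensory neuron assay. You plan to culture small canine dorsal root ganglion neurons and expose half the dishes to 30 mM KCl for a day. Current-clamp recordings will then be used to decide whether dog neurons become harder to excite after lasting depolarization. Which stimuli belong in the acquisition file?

Most files stop at the first step that evokes a spike, which can overlook adaptation. In small mouse sensory neurons, KCl raises ramp threshold and reduces firing to strong steps, usually without clearly altering step threshold. Check for this in matched canine cultures. Apply 1 s ramps and steps from −60 mV to all cells, counting spikes up to four times step threshold. Assign ramp failures your maximum current if they still fire to steps, and compare groups both including and excluding them. Keep the full file unless step threshold alone separates your groups.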